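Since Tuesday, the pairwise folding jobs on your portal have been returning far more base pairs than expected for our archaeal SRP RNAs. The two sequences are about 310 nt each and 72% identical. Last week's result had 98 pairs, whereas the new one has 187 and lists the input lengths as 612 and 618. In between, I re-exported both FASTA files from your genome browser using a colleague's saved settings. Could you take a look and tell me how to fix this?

The re-export most likely added flanking sequence. Both inputs are about 300 nt too long, which would fit a saved setting adding 150 nt on each side, and folding that extra sequence would explain the extra pairs. I can't see your jobs or files from here, but you can check this quickly.

1. Search for last week's sequence within the new FASTA, or compare the header coordinates with the gene annotation. If the gene sits inside a longer sequence, flanks are the cause.
2. Export again with upstream and downstream extensions set to zero, selecting only the SRP RNA feature on its annotated strand. You can also trim the current files to the gene boundaries.
3. If the gene instead appears twice in one record, the export probably joined overlapping gene and RNA features. Select one feature type and turn off concatenation.
4. Confirm that each file contains one sequence of about 310 nt, then resubmit with last week's folding settings. Identical inputs should give you 98 pairs again.

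Refold rather than cropping the 187-pair structure, since the extra sequence may have paired with the SRP RNA. If correctly sized inputs still give a different result, send portal support the old and new job IDs with both sets of files.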